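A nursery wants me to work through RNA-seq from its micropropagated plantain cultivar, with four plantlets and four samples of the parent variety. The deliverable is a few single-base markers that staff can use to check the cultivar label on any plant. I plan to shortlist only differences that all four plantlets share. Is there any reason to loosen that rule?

I would loosen it if I were searching for megabase-scale losses. Those can vary among plantlets of a cultured banana line, so insisting on agreement can erase them. But my deliverable is identification markers. A variant that only some plants carry would make staff reject correctly labeled stock, so removing it is exactly what I want.

I'll keep well-covered variants found in all four plantlets and absent from the parent samples, then validate them in DNA from independent plants. The rule stays.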